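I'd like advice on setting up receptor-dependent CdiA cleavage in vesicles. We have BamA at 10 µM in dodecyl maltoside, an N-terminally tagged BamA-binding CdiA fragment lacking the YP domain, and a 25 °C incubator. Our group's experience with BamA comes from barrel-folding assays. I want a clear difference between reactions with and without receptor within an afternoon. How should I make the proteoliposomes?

You are moving a familiar protein into an unfamiliar role, and your habits will tend to come with it. Conditions that give a clean signal for one activity were selected for that activity alone. If the new process works differently, whatever kept the old background low may also shut down the reaction you want.

Folding work would steer you towards E. coli polar extract, which looks native and discourages unassisted insertion. But CdiA seems to use BamA as a docking site and to do its own inserting. In extract, both of your reactions would be blank, and you might decide that BamA is insufficient as a receptor.

Use DMPC. This choice comes from experience with CdiA and couldn't be deduced from folding. Saturated C10 and C12 phosphatidylcholines work less well, while longer or unsaturated ones give no detectable cleavage. The thin bilayer won't swamp you with background: expect about a tenth cleaved without BamA and over 70% with it.

Add 40 µl of sonicated 20 mg/ml DMPC to 200 µl of your BamA, in 0.03% detergent. After five minutes on ice, dilute with 8 ml of detergent-free buffer and chill for half an hour. Spin at 250,000 × g for two hours, resuspend in 200 µl and sonicate until translucent. Make empty liposomes identically, then assay 1 µM CdiA with 2.5 µM BamA for four hours.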